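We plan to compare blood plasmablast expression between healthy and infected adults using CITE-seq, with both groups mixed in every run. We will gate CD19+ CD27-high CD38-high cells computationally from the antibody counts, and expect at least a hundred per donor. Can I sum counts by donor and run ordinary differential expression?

**Best answer:** Run effects would be most people's concern, but your groups share runs.

Summing within a marker gate misleads when the gate admits many unwanted cells, in proportions that differ by group. That can happen with IgD+ CD27− naïve cells, where computational gates can hold about 30% memory and other non-naïve cells, although fluorescence sorts appear much cleaner for unknown reasons. Labs' results are mixed, so for naïve comparisons you should check receptor mutations instead of rereading the markers. Extra CD20, CD21 and CD24 gates are reserved for proven contamination, being costly in cells, only computationally tested and no cure for confounding.

You, however, are selecting plasmablasts, whose gate is about 99% pure under these conditions. Keep it, sum raw counts per donor, and fit your usual model with donors as replicates.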